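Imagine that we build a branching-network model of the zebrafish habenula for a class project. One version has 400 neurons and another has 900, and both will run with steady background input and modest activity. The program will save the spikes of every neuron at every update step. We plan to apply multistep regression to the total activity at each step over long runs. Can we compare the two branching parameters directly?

Unequal numbers of neurons may remind you of a difficulty in real habenular calcium imaging. There, the estimated branching parameter goes down as cells are dropped, so a fish with fewer recorded cells can seem further from criticality. The likely explanation is that spikes from a small, fixed sample get summed into slow frames, although differences among the cells may contribute too.

Now look at what our program saves. It keeps every neuron at every update. No steps are merged into frames, and no cells are missing, so the sample cannot misrepresent the population either. Whichever explanation holds in the fish, it has nothing to act on here. The numbers 400 and 900 are the sizes of two completely observed networks, and trimming the larger would only introduce subsampling.

We therefore proceed in the ordinary way. Sum all spikes at each step, and regress activity k steps later on present activity for a range of lags. Fit those slopes to b·m^k, and repeat across independent runs for error bars. Then compare the two values of m directly, using all the neurons.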